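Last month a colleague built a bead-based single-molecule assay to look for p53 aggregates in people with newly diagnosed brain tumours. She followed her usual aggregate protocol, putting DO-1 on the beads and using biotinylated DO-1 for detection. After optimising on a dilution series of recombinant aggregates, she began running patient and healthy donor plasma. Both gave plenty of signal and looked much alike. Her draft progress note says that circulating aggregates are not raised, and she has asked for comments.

The conclusion is premature, and the strong donor signal is the clue. Her format detects anything bearing two accessible DO-1 epitopes. That suits a normally monomeric protein, but p53 naturally assembles into dimers and tetramers, which cannot be assumed to fall apart in blood. They probably account for much of the signal in both groups.

She should keep her beads and try 0.3 µg/mL biotinylated PAb240, which targets a region uncovered by unfolding. She should split aliquots from at least ten patients and ten identically sampled donors between the old and new detectors, then compare ROC curves and distance from the blank. The right pair brings donors close to the blank while patients remain above them. A severalfold loss of patient signal is an acceptable price.

Repeating her recombinant optimisation would lead her back to DO-1, so that material should become a positive control only.

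If a difference emerges, she should check it against total protein and image pull-downs at super-resolution, because PAb240 also recognises unfolded monomers. The clinical evidence is narrow, and a diagnostic claim would require samples from another centre.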